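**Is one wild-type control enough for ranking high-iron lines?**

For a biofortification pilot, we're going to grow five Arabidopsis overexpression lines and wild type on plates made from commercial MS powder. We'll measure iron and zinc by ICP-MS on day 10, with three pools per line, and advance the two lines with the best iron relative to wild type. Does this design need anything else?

**Best answer:** Read the powder's full formulation for citrate, including ferric citrate. Citrate lowers iron in 10-day Arabidopsis and can affect genotypes unequally, so dividing by wild type may not remove its influence. If there is none, carry on.

If it's listed, or you can't find out, you'll need to test whether your particular lines respond. Prepare MS from individual salts with 0, 50 and 100 µM citrate, each at pH 5.7, and grow every line on those alongside your usual plates. Where line-to-wild-type ratios hold, rank as planned. Where citrate shifts them, state each line's advantage together with the citrate level.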